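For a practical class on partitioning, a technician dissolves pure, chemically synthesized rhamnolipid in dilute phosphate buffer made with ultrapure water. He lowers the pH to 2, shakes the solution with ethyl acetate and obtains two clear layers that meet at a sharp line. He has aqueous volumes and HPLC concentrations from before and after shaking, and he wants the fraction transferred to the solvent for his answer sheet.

These readings arise as protonated rhamnolipid leaves the water, dividing the starting mass S into aqueous mass A, organic mass O and any mass I caught between the layers. Thus O = S − A − I. In culture supernatants, proteins and peptides probably make I large at an unsuitable pH, so one must tune the acidity and assay the solvent. Here the synthetic compound and buffer supply neither, and the boundary is sharp. With I negligible, the usual result follows: O/S = (S − A)/S. He can keep pH 2, multiply each concentration by its volume, and report transfer by difference.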